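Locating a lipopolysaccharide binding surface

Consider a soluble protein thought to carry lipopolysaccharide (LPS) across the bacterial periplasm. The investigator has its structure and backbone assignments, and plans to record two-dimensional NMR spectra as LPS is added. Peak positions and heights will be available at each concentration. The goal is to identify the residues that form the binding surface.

Begin with purified smooth LPS, the form bearing O-antigen. In soluble E. coli transport proteins it causes small, mappable shifts at 0.8 mg/mL, whereas the simpler rough form can reveal nothing, even in detergent. The explanation is uncertain, and other proteins need checking individually.

Add about 0.1 mg/mL first, and calculate each peak's intensity relative to the ligand-free spectrum before every increment. Widespread loss, seen in some sugar or membrane binders, defines a domain rather than a site, and reducing the dose may not help. Where intensities persist, proceed to 0.8 mg/mL and map the clustered changes.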